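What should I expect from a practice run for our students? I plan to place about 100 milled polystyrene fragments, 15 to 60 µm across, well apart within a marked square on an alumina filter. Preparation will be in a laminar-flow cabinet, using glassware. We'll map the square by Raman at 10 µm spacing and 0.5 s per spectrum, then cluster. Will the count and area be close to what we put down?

Stray plastic inflating the totals is the familiar worry, but your cabinet and glassware should keep that small.

You are, though, measuring size by adding up successful identifications. Such a sum runs short whenever the outer parts of things are harder to identify than their middles, because a failure is scored as empty space.

Fragment edges give poorer spectra, so expect a low reading, with rims omitted and some particles absent. You might see around half the number and a third of the area, and students could blame their handling. Those figures rest on little evidence, and results elsewhere are mixed. Split particles may also prop up the count.

Have the class check it against a better measurement. They should count and size from a darkfield image, using local thresholds validated against hand-marked fields, and confirm each fragment with about 20 s of signal near its centre. They can then overlay the map, rejoin split pieces, and divide mapped area by confirmed optical area. That ratio describes your map's recovery, while the confirmed optical totals are the ones to report.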